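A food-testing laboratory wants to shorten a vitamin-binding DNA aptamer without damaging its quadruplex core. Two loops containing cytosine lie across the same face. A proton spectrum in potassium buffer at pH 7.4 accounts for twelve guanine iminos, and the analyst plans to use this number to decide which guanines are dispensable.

An intact quartet can give no visible imino signals.

**How could that happen here?** Protonation exchange in a stacked C•C pair can broaden away all four near neutrality, leaving twelve from sixteen.

**Would a colder measurement decide it?** It might not, because loop motion may continue.

**What should the analyst do?** She should measure the folded aptamer from pH 4.5 to 9.4, sampling repeatedly below 6, without reheating. One conformer's fullest Hoogsteen integral, expressed in protons and divided by four, counts its quartets. Generality is uncertain, so aromatic signals must show that the fold survives.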